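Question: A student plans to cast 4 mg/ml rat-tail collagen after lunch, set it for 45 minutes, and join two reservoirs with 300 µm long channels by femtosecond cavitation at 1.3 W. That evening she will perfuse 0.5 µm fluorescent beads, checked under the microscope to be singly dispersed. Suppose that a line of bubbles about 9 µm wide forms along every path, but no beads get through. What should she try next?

Model answer: Clogging is the usual suspect, but dispersed beads less than a tenth of the intended bore are unlikely to block every channel.

Consider instead that the passage is made by temporarily pushing aside a material that was liquid an hour earlier. Making an opening and retaining it are separate requirements. While gas fills the space, even a feeble wall stays apart. Afterwards the wall must support itself, and a recently assembled network may not, probably because too few crosslinks have formed.

Her bubbles would show that the dose is enough for cavitation, but say nothing about what remains. Channels in freshly set collagen of this kind close when the bubbles collapse, so by evening there would probably be no lumen to enter. Replacing the beads or increasing the power would leave that problem unaddressed, and she might wrongly decide that such narrow channels cannot be perfused.

She should change the gel's age before raising the pressure, since thermal gelation alone does not make collagen ready to write in. She should cast the same recipe, keep it hydrated for about 24 hours, and find the cavitation threshold in that aged gel at her working depth. Day-old gel supports stable channels of about 8 µm, whereas the shortest adequate wait is unknown. After writing, she should allow up to two hours for the gas to disappear, confirm open cross-sections by confocal reflectance, and repeat the bead test at the original pressure.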